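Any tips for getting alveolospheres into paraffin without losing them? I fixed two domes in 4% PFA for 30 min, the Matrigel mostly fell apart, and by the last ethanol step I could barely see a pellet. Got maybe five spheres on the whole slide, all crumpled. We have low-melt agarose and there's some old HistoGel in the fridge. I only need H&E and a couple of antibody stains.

Embed the spheres in a small gel plug before any ethanol. PFA breaks down Matrigel, so yours were probably lost during the washes. I'd use 2% low-melt agarose, though the HistoGel is fine if it hasn't dried out and melts smoothly at about 65°C.

1. Pool four to six domes. Coat tips and tubes with 1% BSA and use wide-bore tips, since spheres stick and tear.
2. Release them in cold Cell Recovery Solution for 30 to 60 minutes, then wash by settling or spinning at about 100 g.
3. Fix in 4% PFA for 30 to 60 minutes at room temperature and wash in PBS.
4. Remove nearly all the liquid, mix in 50 µL of agarose at about 40°C, let the spheres sink while warm, and set on ice.
5. Put the plug in a cassette with biopsy paper and run a short biopsy program through graded ethanols, which limits crumpling. A little eosin in the ethanol keeps it visible.
6. Embed sphere side down and collect serial 5 µm sections on charged slides, checking as you cut.

If large spheres still collapse, skip the release and encase the whole dome in agarose before fixing it for a few hours. Citrate retrieval at pH 6 is a good start for the antibodies.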